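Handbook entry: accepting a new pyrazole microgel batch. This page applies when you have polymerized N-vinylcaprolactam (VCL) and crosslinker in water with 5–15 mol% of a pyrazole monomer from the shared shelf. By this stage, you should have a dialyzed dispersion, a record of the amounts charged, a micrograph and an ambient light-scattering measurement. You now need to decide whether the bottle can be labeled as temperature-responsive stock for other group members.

It is customary to accept uniform spheres and label them by feed, but particles without VCL pass that inspection too. Fast-reacting monomers with hydrophobic pyrazoles near the backbone can yield essentially pure comonomer spheres in a 15 mol% batch reaction.

1. Take a proton NMR spectrum of weighed, dry polymer with benzyl benzoate in deuterated chloroform. The standard converts integrals into amounts.
2. Select a resolved pyrazole peak above 6 ppm, because poly(VCL) does not interfere there. Comonomer moles n equal standard moles times the ratio of per-proton integrals, pyrazole over standard.
3. Label the bottle with n/(n + v), since feed may understate comonomer content. Here v = (m − nM)/139.2 estimates VCL moles from sample grams m and comonomer molar mass M, omitting crosslinker.
4. Require reversible contraction between 20 and 50 °C, because VCL-free particles keep their size.
5. Replace failures using a long-spacer methacrylate, which should match feed, or delay comonomer addition about three minutes to lessen enrichment.
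6. Reassay and image every replacement, because delays can alter shape and few monomers have been characterized.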